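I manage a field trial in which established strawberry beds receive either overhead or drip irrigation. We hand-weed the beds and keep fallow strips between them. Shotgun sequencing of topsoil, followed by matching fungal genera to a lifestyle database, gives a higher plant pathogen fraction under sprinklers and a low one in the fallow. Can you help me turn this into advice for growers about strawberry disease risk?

Trace the increase to individual fungi and establish what they infect before advising anyone. Shotgun reads inherit the same broad labels as amplicons, so a parasite of moss thriving under sprinklers can be counted as a threat to strawberries. Hand-weeding usually misses mosses and liverworts, and exposed fallow is too different a habitat to identify a host.

1. For every genus, calculate (mean sprinkler fraction minus mean drip fraction) divided by the same difference for all pathogens.

2. Verify the main contributors, to species where possible, and sort them by published host range into strawberry pathogens, generalists and specialists on other plants.

3. Recalculate the irrigation effect, including any diversity result, without the leading taxon and those specialists. Present both versions.

4. Survey ground cover in beds and fallow, and test any suspected host's tissue separately from strawberry tissue. This matters because the moss explanation has little direct confirmation.

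An increase confined to another plant's parasite does not support a warning to growers. An increase in strawberry pathogens, even just one, deserves follow-up with disease scoring.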